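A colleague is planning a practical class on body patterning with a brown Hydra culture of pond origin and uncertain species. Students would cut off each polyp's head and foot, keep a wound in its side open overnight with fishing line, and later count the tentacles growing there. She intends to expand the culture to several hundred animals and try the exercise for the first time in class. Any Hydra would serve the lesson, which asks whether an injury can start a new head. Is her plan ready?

She should try the pond culture beside a responsive strain before expanding it. Even within Hydra vulgaris, the outcome of this operation depends on the animals used. After head and foot removal and 12 hours of transverse impalement, Basel and 105 grow ectopic oral structures, whereas AEP does not. Her culture is untested, and if it behaves like AEP, a whole class could operate perfectly and have nothing to count.

An overnight check of Wnt expression would be no shortcut. All three strains turn up Wnt pathway genes after impalement, so the pilot has to run until tentacles can be seen. I would ask her to do the following.

1. Obtain Basel, and set out about 30 Basel polyps and about 30 pond polyps.
2. Remove the head and foot from each animal.
3. Immediately pass 0.3 mm fishing line transversely through the middle of the body column.
4. Impale some additional, intact animals as negative controls. Even Basel makes no ectopic structures with its head and foot in place.
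5. Leave the line in for 12 hours. Withdrawing it at once works in Basel but gives fewer tentacles.
6. Remove the line, excluding any animal that has healed around it.
7. Keep the groups under the same conditions, and count ectopic tentacles on day four.

The Basel group is what makes a blank result interpretable. Without it, she could not tell an unresponsive culture from a fault in the operation or the care of the animals.

If the pond polyps respond, she should expand them and teach with them. If only Basel responds, she should grow Basel for the class. If neither does, she should check her technique and culture conditions, then repeat the pilot before scheduling the practical.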